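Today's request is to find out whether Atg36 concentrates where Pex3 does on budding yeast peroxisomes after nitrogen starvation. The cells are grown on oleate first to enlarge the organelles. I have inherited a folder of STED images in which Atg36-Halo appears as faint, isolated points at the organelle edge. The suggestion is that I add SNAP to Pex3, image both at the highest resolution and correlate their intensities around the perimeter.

Seeing points at the edge does not mean I have a profile worth correlating. With so little Atg36, STED will mostly record chance detections and push r towards zero. I should give Halo, which usually labels better than SNAP, to Pex3 and use STED to trace that membrane. Atg36 should be a GFP fusion, recorded confocally first, and I will correlate both intensities along the Pex3 contour. That limits me to roughly 250 nm resolution. Since the choice rests only on signal quality, I will check it in my dimmest condition.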